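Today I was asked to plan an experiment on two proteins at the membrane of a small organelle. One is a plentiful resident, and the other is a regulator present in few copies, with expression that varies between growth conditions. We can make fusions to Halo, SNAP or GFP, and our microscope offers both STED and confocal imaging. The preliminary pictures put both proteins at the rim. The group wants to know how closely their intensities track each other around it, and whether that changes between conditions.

The decisive step is to give Halo and STED to the resident marker, and to measure the regulator as a GFP fusion in confocal mode. Halo generally labels more densely than SNAP, and I need a dependable outline.

Using STED for both is tempting, but self-labelling tags mark only some molecules, and each resolved spot holds few molecules and photons. The regulator could be visibly on the membrane while its profile is mostly chance. Observed r ≈ true r × √(q1 × q2), where q is the real fraction of each profile's variance. If the regulator's q dropped fourfold, r would halve without any change in arrangement.

My working order will be as follows.

1. I will stain the marker with a permeable dye such as silicon rhodamine, acquire GFP before or interleaved with STED, and check registration.
2. I will pilot the condition with the lowest expression. Confocal GFP is favoured on observed signal quality rather than measured bias, so I need to see reproducible profiles myself.
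3. I will confirm the regulator's location by STED in a separate Halo strain. Dual STED becomes an option for correlation only if both profiles are adequately labelled and reproducible. Repeat frames test photon noise alone, because an unlabelled molecule stays dark every time.
4. I will match growth time and organelle size across conditions.
5. I will trace each organelle in STED, sample both channels along the contour, and calculate Pearson's r. I will report its distribution with regulator intensity and compare it with circularly shifted profiles.
6. I will compare mean regulator intensity on exposed membrane and at contacts, since one coefficient hides redistribution and unresolved adjacent membranes can inflate it.

My conclusions will hold at confocal resolution, roughly 250 nm. Near-zero values from smaller or very dim organelles will not establish independence.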